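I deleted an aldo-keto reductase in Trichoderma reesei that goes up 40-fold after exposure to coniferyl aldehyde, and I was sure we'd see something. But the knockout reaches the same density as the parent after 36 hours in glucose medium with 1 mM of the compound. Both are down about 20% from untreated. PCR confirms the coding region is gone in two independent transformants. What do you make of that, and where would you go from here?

Most likely other enzymes cover for it. T. reesei has many aldehyde reductases and dehydrogenases, and strong induction doesn't mean a gene is required. But your assay could also miss a real effect, since 20% inhibition is mild and 36 hours allows time to detoxify and catch up.

I'd next follow germination and growth for the parent and both knockouts at 0, 1, 2 and 4 mM, with matched solvent and spore numbers. Measure colony extension on agar too, relative to each strain's untreated rate. Liquid density can miss aldehyde sensitivity that shows on agar, though that's uncertain for your fungus and compound. Alongside that, give equal amounts of mycelium 1 mM and follow aldehyde loss and product formation by HPLC over several hours, including a cell-free control.

A longer lag, slower extension or slower conversion would justify complementation, checked in the same assay. If none changes, test the purified enzyme with NADPH to see whether this is really its substrate, then delete the strongest co-induced reductase in your knockout.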